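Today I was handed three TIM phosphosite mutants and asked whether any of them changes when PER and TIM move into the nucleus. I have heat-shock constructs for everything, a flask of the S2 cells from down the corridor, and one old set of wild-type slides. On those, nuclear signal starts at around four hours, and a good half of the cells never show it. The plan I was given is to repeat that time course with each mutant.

That baseline bothers me. TIM brings PER in by binding importin α1, and some sublines seem to be short of it. If all four TIM proteins are waiting on a scarce carrier, their curves could look alike despite real differences.

So the mutants can wait until I have tested the cells. I will blot for importin α1 and, most importantly, run wild-type PER and TIM with either importin α1 or empty vector. Earlier or fuller entry with importin would mean capacity is limiting. It has to be the full-length protein, since removing the importin-β-binding domain tightens TIM binding but impairs transport.

If it helps, each well gets inducible PER, one inducible TIM and the same amount of constitutive importin plasmid. I will keep unsupplemented partners for all of them, because a surplus might conceal a mild defect.

I need three controls with importin present. PER without TIM should remain cytoplasmic. TIM without PER should stain uniformly in up to half the cells. TIM with a mutated nuclear localization signal should keep both proteins out.

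About two days after transfection, I will give 30 minutes at 37°C and fix at 0, 1, 2, 3, 4, 6 and 8 hours. Supplemented entry could start before two hours, hence the early samples. I will score at least 100 cells per condition blind, tally nuclear and uniform separately, and compare onset and plateau within this subline.

Should the pilot show efficient entry unaided, I may drop the supplement and confirm dependence by knockdown, expecting cytoplasmic PER and TIM but nuclear CLOCK.

If importin shortens the lag, I will write that import capacity contributes to it. The evidence for subline shortages is thin, and phosphorylation could still impose a real delay. But extra importin does not appear to change period in flies, so I will make no clock claims without looking at pacemaker neurons.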